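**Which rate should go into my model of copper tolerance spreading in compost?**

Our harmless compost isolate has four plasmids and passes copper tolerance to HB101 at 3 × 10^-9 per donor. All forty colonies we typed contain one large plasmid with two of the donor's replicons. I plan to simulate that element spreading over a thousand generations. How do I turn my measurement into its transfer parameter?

**Best answer:** Your number may combine a rare fusion with fast conjugation, so it could badly underestimate onward spread. HB101 may also be hiding other products.

Mate the same donor cultures with HB101, DH5α and a non-K-12 strain, typing 20–30 colonies apiece. Even recA⁻ hosts can disagree. Labs differ on this, so compare yours.

Transform each product into one plasmid-free strain and mate again. If transfer soars, model formation and spread separately. Formation frequency is roughly your original frequency divided by the conjugative plasmid's own. Don't treat colony proportions as natural rates.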